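Dear Tomas,

Anyone doing click chemistry would assume that an azide dye sits idle until it meets copper and an alkyne. Yet a concentrated aryl azide can bond to a particularly reactive protein cysteine within an hour. The protein acquires dye by a route that nobody intended.

Structural biologists can be fooled too. They tether a peptide to a protein that grips phosphorylated sequences, and supply a kinase to phosphorylate it. Sometimes the tether gets gripped instead, probably because it was phosphorylated as well. In both stories, finding the right kind of modification says little about how or where it arrived.

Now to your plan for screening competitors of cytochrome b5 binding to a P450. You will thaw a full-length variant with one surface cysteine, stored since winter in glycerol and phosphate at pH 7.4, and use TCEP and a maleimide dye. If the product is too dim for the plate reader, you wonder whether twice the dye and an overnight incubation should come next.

Like the azide, your maleimide has another reaction available, in this case with amines. The lysines would become your tether, taking the modification and supplying a believable result. You would get brighter protein and quite possibly a working assay, while mistaking a mixture for one defined probe.

Here, though, the intended site may also be blocked. Engineered b5 cysteines can join in disulfide dimers that TCEP fails to reduce, and the reason isn't known. So answer dimness with a nonreducing gel, looking for a band at twice the monomer mass. Treat with 10 mM DTT for 30 minutes, adjusting until that band is gone. Desalt carefully and relabel at once with fivefold dye for two hours. Have the attachment site confirmed by peptide mapping before you fill any plates.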